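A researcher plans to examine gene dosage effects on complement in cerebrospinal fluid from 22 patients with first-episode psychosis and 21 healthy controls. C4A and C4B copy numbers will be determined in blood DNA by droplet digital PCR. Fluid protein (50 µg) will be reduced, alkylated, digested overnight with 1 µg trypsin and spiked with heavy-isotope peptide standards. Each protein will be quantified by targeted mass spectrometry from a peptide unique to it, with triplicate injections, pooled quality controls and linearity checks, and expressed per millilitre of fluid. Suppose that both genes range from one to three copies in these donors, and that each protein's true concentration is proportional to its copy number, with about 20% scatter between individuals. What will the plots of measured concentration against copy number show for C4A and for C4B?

Both plots will show concentration rising roughly in proportion to copy number, along lines passing near the origin. For each protein, donors with two copies will average about twice the concentration of those with one, and donors with three about three times. Neighbouring groups will overlap somewhat, especially at two and three copies.

C4A and C4B are almost identical, so each measurement rests on one of very few distinguishing peptides. Could the C4B peptide report poorly enough to spoil its plot? The heavy standard corrects for ionisation and losses after spiking. Incomplete release by trypsin would lower all samples by a similar fraction, changing the slope while preserving the correlation. Erasing a threefold range would require large differences in recovery between donors or a signal near background. Nothing here suggests either, and the pooled controls and linearity checks would reveal an imprecise or unresponsive assay.

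Adding roughly 10% analytical variation to the 20% biological scatter gives only about 22% overall. With 43 donors reasonably spread across copy numbers, both correlations should be clear, at roughly 0.8.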